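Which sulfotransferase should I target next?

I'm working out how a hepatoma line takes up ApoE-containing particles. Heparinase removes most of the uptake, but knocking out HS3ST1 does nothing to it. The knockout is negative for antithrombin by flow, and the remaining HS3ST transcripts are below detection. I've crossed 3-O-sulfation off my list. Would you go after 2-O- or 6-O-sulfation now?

Accepted answer: Put 3-O-sulfation back on the list. You have excluded a need for the antithrombin-binding sites that HS3ST1 makes, and nothing broader. Other 3-O-sulfated motifs escape that probe and can be present despite undetectable transcripts. Something like three-quarters of the total could still be available to ApoE, though that estimate has little evidence behind it and your line may differ.

To find out, have both genotypes analyzed by isotope-dilution LC-MS/MS. Ask specifically for several 3-O-sulfated tetrasaccharides, which routine disaccharide analysis misses. Every structure that remains, or goes unmeasured, is still a candidate.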